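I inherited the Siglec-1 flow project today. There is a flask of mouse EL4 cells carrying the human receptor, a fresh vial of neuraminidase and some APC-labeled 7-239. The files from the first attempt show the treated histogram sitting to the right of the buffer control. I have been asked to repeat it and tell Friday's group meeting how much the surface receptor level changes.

I need to get 7D2 and base the abundance answer on that. The cells' own sialic acids can keep 7-239 off Siglec-1, nanomolar or not, so I would expect this rightward shift from uncovering alone. Repeating the same stain cannot settle anything. Although 7D2 is a blocker too, it hardly notices desialylation.

I'll give half the cells buffer and half 0.4 U/ml C. perfringens neuraminidase, for one hour at 37 °C, and look for MAL-II to drop. Both clones need titrating on both halves. I won't combine them in a tube, since they could interfere.

For each clone, my R will be treated over buffer, using medians minus background. R for 7D2 is my approximate answer for Friday, and R for 7-239 divided by it is my unmasking index. If that stays above one with 7D2 almost flat, I'll report better access and check for increased, blockable GM3 liposome binding. If both jump, I'll need a surface biotinylation blot. The precedent is thin, so I shouldn't assume an effect size for our cells.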